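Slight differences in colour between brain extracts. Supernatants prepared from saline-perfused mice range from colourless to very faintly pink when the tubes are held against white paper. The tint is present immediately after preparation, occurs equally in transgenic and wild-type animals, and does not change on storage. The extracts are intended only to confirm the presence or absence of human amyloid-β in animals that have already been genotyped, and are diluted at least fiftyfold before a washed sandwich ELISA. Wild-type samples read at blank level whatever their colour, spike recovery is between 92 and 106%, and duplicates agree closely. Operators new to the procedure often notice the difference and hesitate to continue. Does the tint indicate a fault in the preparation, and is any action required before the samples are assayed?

No, the tint does not indicate a fault, and the samples can be assayed as they are. A faint pink colour is almost certainly a trace of haemoglobin from residual blood. Perfusion clears some brains a little more completely than others, and very little haemoglobin is needed to show against white paper.

Blood can raise background or interfere with detection in some assays, but your controls show that it is not doing so here. Wild-type extracts read at blank whatever their colour, recovery of 92 to 106% is well within the usual 80 to 120% limits, and duplicates agree. The fiftyfold dilution and wash steps leave very little haemoglobin to affect the readout, particularly for a simple positive or negative result.

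To save new operators from hesitating, add a line to the protocol such as: "Supernatants range from colourless to faintly pink because of residual blood. This is normal; proceed with the assay." A photograph of acceptable tubes beside that step will make the judgement easy.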